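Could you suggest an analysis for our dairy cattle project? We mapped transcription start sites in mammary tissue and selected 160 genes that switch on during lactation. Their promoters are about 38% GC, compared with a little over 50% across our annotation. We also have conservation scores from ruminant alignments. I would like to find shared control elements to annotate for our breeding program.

Promoter sequences like yours arise from two processes: regional mutation patterns set the overall composition, and selection preserves a few short binding sites. When both favor A and T, a background fitted to your regions can explain away real sites during discovery.

So search twice. After removing recent duplicates, give MEME the first 200 upstream bases, later 500, with a background from a few kilobases around your start sites. Repeat with a background from all cattle promoters, changing nothing else. Merge both outputs with a Weeder run, since each search can miss something.

Only then weed out compositional artifacts. Compare each motif's count with counts in 10,000 shuffles that preserve dinucleotides. Test for an excess of proximal sites over an equal neighboring upstream window with a one-sided binomial test at probability 0.5. Use a one-sided rank-sum test to ask whether sites are better conserved across ruminants than other promoter bases.

Adjust for the number of motifs and annotate those passing all three first. Inspect position plots for the remainder, because a sharp peak can fail a window test.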